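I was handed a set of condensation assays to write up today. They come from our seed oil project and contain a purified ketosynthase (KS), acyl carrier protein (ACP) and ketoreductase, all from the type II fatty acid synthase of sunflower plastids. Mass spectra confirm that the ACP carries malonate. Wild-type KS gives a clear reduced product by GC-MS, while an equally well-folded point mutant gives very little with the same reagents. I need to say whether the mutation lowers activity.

These peaks arise when a primed KS condenses its acyl group with malonyl-ACP, the reductase reduces the product, and the workup releases it for detection. A small peak can therefore reflect poor cooperation with the carrier as well as poor catalysis.

I would worry about an artificial carrier problem if this ACP had been excised from an iterative type I synthase. Such a domain can load normally and still give nothing with its own KS, which would make me include *E. coli* holo-ACP from the outset.

But this is a type II system. Its ACP is naturally a separate protein, so no tether has been lost, and it already works with our wild-type KS. I will keep the sunflower carrier and analyze the comparison normally.

I need to check the no-KS blanks, quantify against the standard, and confirm that sampling fell in the linear range with reductase in excess. Then I will normalize to KS concentration. If the replicates agree, I will report that the mutation lowers activity under these conditions.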